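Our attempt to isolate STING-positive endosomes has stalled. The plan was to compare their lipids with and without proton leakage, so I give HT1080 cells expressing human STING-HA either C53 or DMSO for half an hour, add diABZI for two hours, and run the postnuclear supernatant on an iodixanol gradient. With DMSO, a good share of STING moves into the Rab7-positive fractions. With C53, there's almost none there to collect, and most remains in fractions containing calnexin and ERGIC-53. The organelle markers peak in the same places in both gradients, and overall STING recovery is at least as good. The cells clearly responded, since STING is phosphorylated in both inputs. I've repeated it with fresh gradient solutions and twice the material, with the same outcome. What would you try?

I'd stop optimising the gradient and add C53 later. Pretreatment is probably trapping STING before the Golgi, leaving few STING-positive endosomes to collect. Trapped STING still gets phosphorylated, so your inputs don't prove normal trafficking.

This may not happen in every line, so confirm by staining HA with ERGIC-53, GM130 and Rab7 at 0.5, 1, 2 and 4 hours, including C53 alone. If arrival is merely delayed, harvest later.

Otherwise, give diABZI first, add C53 when Golgi localisation peaks (probably around 60 minutes), and leave it on until your two-hour harvest. Adding it much later lets LC3 lipidation develop, which C53 won't readily reverse. Check endosomal delivery and pH on a small scale, remembering that some leakage may already have occurred.

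Failing that, try a candidate channel-impaired mutant after verifying its trafficking and leak defect, or SopF to test just the downstream ATG16L1 contribution. Hold off on lipidomics until delivery matches, or the differences could simply reflect STING's absence.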